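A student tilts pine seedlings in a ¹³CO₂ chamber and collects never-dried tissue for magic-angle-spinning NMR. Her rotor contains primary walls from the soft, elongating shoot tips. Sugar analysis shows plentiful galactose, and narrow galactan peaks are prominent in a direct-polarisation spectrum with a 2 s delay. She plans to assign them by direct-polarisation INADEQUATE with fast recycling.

Question 1. When does her intended experiment resolve galactan poorly?

It struggles in compression wood, where galactan is relatively immobile and disordered. That calls for cross-polarisation spin diffusion with 30 ms mixing, subtracting opposite-wood slices at 78.5 and 69.5 ppm.

Question 2. Does that apply to her sample?

No. Although the seedlings were tilted, she sampled primary walls, and the narrow peaks at 2 s indicate mobile galactan.

Question 3. How should she proceed?

She should run INADEQUATE as planned, tracing bonded carbon pairs from C1 to C6 through their shared double-quantum frequencies.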